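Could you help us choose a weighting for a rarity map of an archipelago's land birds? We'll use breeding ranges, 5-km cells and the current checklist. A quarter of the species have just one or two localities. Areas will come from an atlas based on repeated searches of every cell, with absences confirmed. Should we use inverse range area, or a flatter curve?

Heavy weights on one or two localities make me ask whether something incidental could be lifting the score. That happens with the oil halos used to rank bacterial surfactants, which grow with a molecule's reach as well as its activity. In rarity mapping, the danger arises when ranges look small because nobody has searched beyond them. Poorly known species then pile exaggerated weight onto the places where they were collected.

Your atlas, however, covers the surrounding cells and confirms that the birds are absent. Their ranges really are small, and flattening the weights would blur the very differences that you want to show. Give each species a weight of one over its range area, sum within cells, and rank them as usual.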